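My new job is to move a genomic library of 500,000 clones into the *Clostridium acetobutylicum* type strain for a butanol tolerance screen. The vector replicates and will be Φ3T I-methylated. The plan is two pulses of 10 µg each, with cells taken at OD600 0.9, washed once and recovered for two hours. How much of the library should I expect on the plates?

Every clone needs its own uptake event, and the recipients will come from a culture that is already fairly dense. Waiting gives more cells, but it may give less receptive ones. Why that should be is unsettled, though youth itself may favour DNA entry.

Cells prepared this way can manage only a couple of thousand transformants per microgram. With 20 µg, that makes about 40,000, or less than a tenth of the library. The plates would look busy, and I might dismiss genes as irrelevant to tolerance when they had never entered the screen.

So I'll harvest at OD600 0.2–0.25 and use about five times the volume. Overnight serial dilutions should leave me one vigorous starter, and 10 mL of that goes into 310 mL of 2×YTG. I'll split the culture among six tubes, wash twice in cold anaerobic sucrose-phosphate buffer, with 40 mL and then 15 mL per pellet, and finish in 1.6 mL before adding DMSO to 10%. Recovery will be four hours.

That could give millions per microgram, but other labs' experience is mixed, and division during recovery can flatter the count. I'll measure the efficiency with a replicating control plasmid before spending the library.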